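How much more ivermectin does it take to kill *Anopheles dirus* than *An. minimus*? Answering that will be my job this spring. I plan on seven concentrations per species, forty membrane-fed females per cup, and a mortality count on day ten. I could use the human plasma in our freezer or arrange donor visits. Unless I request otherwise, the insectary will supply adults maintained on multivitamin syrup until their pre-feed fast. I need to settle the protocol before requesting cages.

The meal matters most, because it moves both sides of my ratio. Close to the LC50, more *An. dirus* survive ivermectin in plasma than in whole blood, while fewer *An. minimus* do. Our freezer stock would thus exaggerate the gap between them, and I would see nothing odd in feeding rates or zero-dose cups. No shared correction could repair both numbers. Nor can I freeze one large blood donation, since most *An. dirus* and nearly all *An. minimus* would leave it untouched. I need fresh whole blood each time.

The diet needs changing too. Syrup right up to the fast lifts the *An. dirus* LC50 by roughly 70% over sucrose alone, without detectably moving that of *An. minimus*. The ingredient responsible is an open question, but stopping early keeps the value near its sucrose-only level. I will request 5% syrup with 5% sucrose for the first 48 hours after emergence, followed by plain 10% sucrose.

For dosing, I will dilute the DMSO stock in human AB-positive plasma in amber vials, to 100 times each target. For an 8 nM meal, that means adding 30 µL of 800 nM solution to 2,970 µL of blood. I will schedule a donor for every feed.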